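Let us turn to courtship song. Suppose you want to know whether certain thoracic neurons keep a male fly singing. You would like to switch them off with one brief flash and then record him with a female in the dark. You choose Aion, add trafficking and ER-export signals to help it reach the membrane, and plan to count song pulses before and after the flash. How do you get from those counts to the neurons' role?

First establish that retinal-fed males who have seen no activating light sing like driver-only and effector-only males. Heavy expression with these signals sometimes damages behavior by itself, and your flash would then reveal only the remaining contribution. If song is abnormal, shut out stray light, give closing light, and listen again. If it is still abnormal, express less.

So begin Aion at 5xUAS, which can silence where 20xUAS spoils the baseline. That advice comes from limited larval evidence, so check your males. KCR1 generally tolerates more, so begin with its validated 20xUAS lines.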